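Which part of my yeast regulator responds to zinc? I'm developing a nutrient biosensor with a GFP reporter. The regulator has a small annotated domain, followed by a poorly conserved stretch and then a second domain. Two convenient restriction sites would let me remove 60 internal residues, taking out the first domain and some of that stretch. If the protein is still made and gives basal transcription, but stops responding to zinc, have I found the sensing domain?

Your cut removes part of the stretch between the domains, so it changes spacing as well as removing a domain. Shortening a linker can be enough to abolish activity. A large deletion can also extinguish a function located in intact sequence nearby, despite continued expression and other activity. That misleading loss is established for one adenoviral E1A activity, using reporters in one cell line, and is worth excluding in yeast.

Make back-to-back deletions of 10 to 25 residues through those 60 residues and both flanks, with wild-type and empty-vector controls. Within a compact fold, change surface residues instead.

Also shorten the protein from each end and tag the products. A fragment that responds with the original metal specificity without the domain shows that the domain is not essential. Dead fragments leave the matter unresolved.

Wherever a short deletion kills the response, especially in that linker, restore the length with scrambled or unrelated residues. Test basal and zinc-dependent transcription separately. Whichever recovers probably needs only spacing there.

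Choose your sensor module after comparing all three sets.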